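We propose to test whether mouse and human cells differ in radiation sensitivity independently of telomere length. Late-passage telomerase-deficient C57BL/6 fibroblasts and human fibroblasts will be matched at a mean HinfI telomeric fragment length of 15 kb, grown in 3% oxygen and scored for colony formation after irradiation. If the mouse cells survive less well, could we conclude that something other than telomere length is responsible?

**Review.** The matching depends on a composite quantity being read as a single component. Such readings run high by whatever else contributes. Microbiologists meet this when they attribute all the Congo red lost from a culture to polysaccharide binding, although gentamicin in the medium can precipitate the dye too.

Your second contributor is the subtelomeric DNA between the last restriction site and the repeats. Because it differs between the species, the mouse cells would enter the experiment with much shorter telomeres, and you would dismiss a variable that you had never controlled.

Mouse HinfI fragments carry roughly 10 kb of this DNA, against a few kilobases in humans, and a caveat won't repair that. Please run equal amounts of digested wild-type, early-passage and late-passage mouse DNA on one gel. Regress mean fragment length on total telomeric signal, verify linearity, and subtract the length extrapolated at zero signal. Obtain human repeat lengths with their own offset or by sequencing, and match the cultures on repeat length before irradiating them.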